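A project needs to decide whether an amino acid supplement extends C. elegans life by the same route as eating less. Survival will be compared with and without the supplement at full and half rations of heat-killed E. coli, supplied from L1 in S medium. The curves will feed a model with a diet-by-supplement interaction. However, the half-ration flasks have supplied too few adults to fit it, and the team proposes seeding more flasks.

The likely cause is dauer arrest. Heating probably removes nutrients needed for growth, so a ration that produces healthy adults may barely meet larval needs. A twofold dilution can be enough to arrest larvae, against roughly thirtyfold for live bacteria. Extra flasks would only collect more unusual escapers, and the interaction would mix selection with diet.

The most useful fix is to rear all larvae on the proven ration, wash them as young adults, and then distribute them among the four treatments. If you rear them on live cells, plate a sample after washing to check for carryover. In any design, hold heating temperature, heating time, storage and worm density constant.

If the question requires restriction from L1, follow these steps.

1. Test the actual batch at 200, 100, 75, 50 and 25 percent of standard, with and without the supplement. Include matched live-food cultures to isolate the effect of heating.
2. Record the fraction that has reached adulthood daily for about a week.
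3. Look for thin, dark larvae that do not pump. Expose a sample to 1 percent SDS, in which dauers stay alive.
4. Select rations at which nearly all animals mature, and then set the schedule. If half strength fails, dilute less, raise the baseline, or restrict adults only.

With either design, verify adulthood in all four groups before scoring survival, and retest whenever the food batch changes.

Be wary of rescuing growth with peptone, which at 1.25 g/L can itself shorten life by about a fifth. Switching to live bacteria also has a cost, since they can metabolize supplements and may erase about half the benefit of some amino acids.

The twofold figure rests on little evidence, and the limiting nutrient is unknown. It may not hold for richer rations, plates or other killing methods, so rely on your own calibration. Which ration extends adult life must still be established from the survival curves.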